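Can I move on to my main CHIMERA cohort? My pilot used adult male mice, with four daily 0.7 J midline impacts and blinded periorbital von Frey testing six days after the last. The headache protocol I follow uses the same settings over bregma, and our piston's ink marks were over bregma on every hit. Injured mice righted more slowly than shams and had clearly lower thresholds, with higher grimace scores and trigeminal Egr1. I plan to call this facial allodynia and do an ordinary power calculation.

Yes, that reading is sound, and you can go ahead.

Matching a protocol's energy, hit count and righting delay can mislead when the piston strikes a different part of the head. Contact about 5 mm in front of bregma can cause a similar loss of consciousness with little change in facial thresholds. Your ink marks put every hit over bregma, just as in your reference protocol, so that concern doesn't apply. You have also measured the threshold drop directly, and grimace and Egr1 agree with it. There is no reason to add a second impact site or alter the energy.

Choose the smallest threshold difference you care about, d, and take the standard deviation, s, from your pilot. For two independent groups, 80% power and a two-sided alpha of 0.05, you need roughly n = 16 × (s/d)² mice per group. Use a t-based calculation if that comes out small, and allow for attrition and an imprecise pilot variance. Then randomize, keep the tester blinded and position the animals as you have been doing.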